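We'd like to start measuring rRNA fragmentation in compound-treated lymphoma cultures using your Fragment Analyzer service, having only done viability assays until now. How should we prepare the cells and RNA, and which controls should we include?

Start with a small pilot in one cell line and submit purified total RNA. Try your compound at about its viability IC50 and three to five times that, harvesting at 6, 24, 48 and 72 hours. Then repeat the informative conditions in three independent experiments.

Check your cultures for Mycoplasma by PCR first, since infection can change the fragment pattern even when controls look intact. Treat cultures in log phase and above 90% viability, allowing 1 to 2 million cells per sample, or more where killing is heavy. Pellet the whole culture at about 500 g for five minutes. Avoid Ficoll, dead cell removal and repeated washes, because dying cells may carry most of the fragmented RNA. Lyse immediately in guanidinium buffer, homogenise, and freeze at -80 °C so you can extract treated and control samples together.

Use one extraction method throughout, with DNase treatment. Standard columns suit large rRNA fragments, but choose a kit that retains small RNA if products below 200 nucleotides matter. Elute in RNase-free water and aim for 10 µl at 50 to 100 ng/µl, sent on dry ice. Confirm submission requirements with us before shipping, particularly for dilute samples that may need a high sensitivity assay.

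Include untreated starting cells and a matched vehicle control at every time point, since overgrown cultures also die. For a positive control, try 1 µM staurosporine for 6 and 24 hours, bearing in mind that apoptotic rRNA cleavage varies between lines. Add a healthy pellet to each extraction batch to reveal handling damage. Parallel cell counts and annexin V staining will show whether fragmentation precedes death or accompanies it.

Tell us that fragmentation is your readout, so low scores aren't treated as failed preparations, and request the full traces. Compare the 28S/18S ratio and the fraction of signal in fixed fragment windows, as the RNA quality number alone can hide the pattern. Chemotherapy typically gives diffuse fragments between 28S and 18S and below 18S. Smearing that grows with exposure while vehicle controls stay intact supports degradation within the cells, whereas smearing that also affects controls points to handling. A few sharp peaks can reflect apoptosis or Mycoplasma, so test those cultures before inferring specific cleavage, and repeat with clean cells if positive.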